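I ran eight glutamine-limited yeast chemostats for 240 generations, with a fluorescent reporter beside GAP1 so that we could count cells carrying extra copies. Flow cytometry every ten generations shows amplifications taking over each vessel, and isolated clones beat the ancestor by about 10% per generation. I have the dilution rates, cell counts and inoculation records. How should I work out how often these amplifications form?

Fit a model of the chemostat itself. With an advantage this large, the usual Wright–Fisher fit recovers the selection coefficient, s, but inflates the formation rate about three- to fivefold, even with matched effective population size. Neither a close fit nor your competitions would reveal that.

1. Simulate ancestor, amplified cells and other beneficial mutants. Each grows at rS/(S + k), where r is its maximum growth rate, S is glutamine concentration and k is the half-saturation constant. Track glutamine inflow, outflow and consumption, and set s = ln(2) × (r_variant/r_ancestor − 1).
2. Starting at inoculation, draw Poisson divisions, washouts and mutations in short steps. Start counting generations when your experiment did.
3. Train a neural posterior estimator on 10,000–100,000 simulations from broad log-uniform priors, and repeat independently to check stability.
4. Fit each vessel separately, varying your assumptions about competing mutants.

Report that rate as model-dependent. The size of the Wright–Fisher bias rests on limited evidence, so if you want to use that model, first measure its error on chemostat simulations with known rates.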